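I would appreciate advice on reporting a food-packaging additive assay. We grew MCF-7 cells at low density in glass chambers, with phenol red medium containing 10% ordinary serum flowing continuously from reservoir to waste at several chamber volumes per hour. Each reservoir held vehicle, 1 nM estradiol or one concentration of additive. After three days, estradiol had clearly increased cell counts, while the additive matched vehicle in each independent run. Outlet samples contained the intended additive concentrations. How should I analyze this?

Analyze it as a normal negative result. A flat growth response can mislead when breast cancer cells sit in unchanged medium, where their secretions accumulate and blunt estrogen stimulation. Your medium flows once through to waste, so that buildup is prevented, and the working estradiol control shows that the cells can respond. You need no extra medium changes.

Divide each treatment's count by the vehicle count from the same run, and give confidence intervals across independent runs. Report that the additive caused no detectable growth stimulation at the tested concentrations under these conditions.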